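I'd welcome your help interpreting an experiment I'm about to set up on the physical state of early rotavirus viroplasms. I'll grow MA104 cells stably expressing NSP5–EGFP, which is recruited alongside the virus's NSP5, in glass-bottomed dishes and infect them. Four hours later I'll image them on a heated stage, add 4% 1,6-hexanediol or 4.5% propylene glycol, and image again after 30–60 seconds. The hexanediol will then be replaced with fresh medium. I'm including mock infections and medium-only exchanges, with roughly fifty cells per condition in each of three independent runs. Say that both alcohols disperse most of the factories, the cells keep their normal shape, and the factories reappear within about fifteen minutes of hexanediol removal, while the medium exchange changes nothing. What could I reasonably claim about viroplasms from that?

You could reasonably claim that most viroplasms at four hours behave as liquid-like condensates, reversibly assembled through weak interactions that aliphatic diols disrupt.

Dispersal within a minute is hard to reconcile with a stable, solid aggregate. Reappearance within fifteen minutes of hexanediol removal, in cells of normal shape, argues against lethal damage and fits reassembly from existing material. Getting the same dispersal with the gentler propylene glycol makes a peculiarity of hexanediol unlikely, and the medium exchange accounts for handling.

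I did consider whether the EGFP or the additional NSP5 could be responsible, since both can shift the concentration at which a protein condenses. To overturn your conclusion, however, they would have to turn an otherwise solid structure into one that dissolves in seconds. Here the fusion joins factories built with the virus's own untagged NSP5 and NSP2, which accumulate abundantly during infection, and your mock dishes will show whether it forms bodies by itself. It might slightly alter factory size or the precise alcohol concentration needed, but your claim depends on neither, and I would go ahead with this line.

Describe the result as rapid, reversible dissolution of early viroplasms in NSP5–EGFP MA104 cells, consistent with formation by liquid–liquid phase separation. Report the fraction dispersed and the recovery time for each of the three runs.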